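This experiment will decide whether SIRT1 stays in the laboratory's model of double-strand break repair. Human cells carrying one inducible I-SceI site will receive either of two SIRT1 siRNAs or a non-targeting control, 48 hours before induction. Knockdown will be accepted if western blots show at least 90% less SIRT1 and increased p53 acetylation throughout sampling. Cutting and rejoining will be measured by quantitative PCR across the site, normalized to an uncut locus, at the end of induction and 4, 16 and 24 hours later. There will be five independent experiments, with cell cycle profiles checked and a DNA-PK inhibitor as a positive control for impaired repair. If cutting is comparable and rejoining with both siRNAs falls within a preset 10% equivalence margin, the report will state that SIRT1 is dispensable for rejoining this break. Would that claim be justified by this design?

A claim of no effect depends first on whether the assay could have shown one. The DNA-PK inhibitor tests that directly, and the preset margin prevents noise from passing as equivalence, provided the confidence intervals from the five experiments fall inside it. Comparable cutting gives the groups the same starting point, and the four-hour sample should reveal a substantial delay that later samples would miss. PCR across the site says little about fidelity, but the claim concerns only rejoining.

Depleting SIRT1 raises p53 acetylation, which could hold cells in G1, favour end joining over resection and conceal a modest repair defect. The cell cycle profiles would expose such a shift. An off-target effect that happened to conceal a defect is unlikely to be shared by two siRNAs. Neither possibility calls for more work.

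The remaining protein is a harder problem. "Dispensable" means that rejoining proceeds without SIRT1, whereas these cells may retain a tenth of the normal amount. SIRT1 is an enzyme, so each molecule can act repeatedly, and each cell has only one induced site to repair. A small pool recruited there could plausibly do the whole job. Increased p53 acetylation shows that activity has become limiting for one substrate, but substrates can differ widely in how much enzyme they need. It does not show that activity is limiting at the break, and the DNA-PK control cannot show that either.

If a few percent of normal SIRT1 were enough, both siRNAs would give normal rejoining, every acceptance criterion would be met, and the laboratory would remove a necessary factor from its model. How likely that is remains unknown, but the result would look identical to true dispensability, however often it was repeated.

The claim is therefore not justified as worded. The design would support the statement that depleting SIRT1 by at least 90% leaves rejoining of this break within 10% of control. Before SIRT1 leaves the model, the same assay should be run in verified knockout cells lacking its catalytic domain.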